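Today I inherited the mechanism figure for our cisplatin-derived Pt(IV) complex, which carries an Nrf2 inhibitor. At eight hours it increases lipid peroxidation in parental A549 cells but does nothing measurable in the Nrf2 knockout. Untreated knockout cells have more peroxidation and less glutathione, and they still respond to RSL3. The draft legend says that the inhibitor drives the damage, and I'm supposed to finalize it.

Before I sign off, I need to know whether the knockout ever saw active drug. Both payloads are freed by reduction, and losing Nrf2 can lower SLC7A11 and cystine import, which could slow that step. The raised baseline fits either explanation, and RSL3 only rules out a ceiling.

Could glutathione tell me? No, because protein cysteines can reduce Pt(IV) in cells. Reports on glutathione dependence conflict, so I'll check our compound by measuring uptake and release in parental cells given buthionine sulfoximine.

I'll treat both lines with vehicle, prodrug, cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin skips reduction, so if it works where the prodrug fails, I'll suspect delivery or activation.

The deciding measurements are total cellular platinum for uptake, and intact prodrug and freed inhibitor by LC-MS for release. I'll sample both genotypes at 2, 8 and 24 hours to catch a delay. Similar uptake with less release means impaired activation. If both match, Nrf2 dependence is supported. For now, my legend will say only that the response is absent in the knockout.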